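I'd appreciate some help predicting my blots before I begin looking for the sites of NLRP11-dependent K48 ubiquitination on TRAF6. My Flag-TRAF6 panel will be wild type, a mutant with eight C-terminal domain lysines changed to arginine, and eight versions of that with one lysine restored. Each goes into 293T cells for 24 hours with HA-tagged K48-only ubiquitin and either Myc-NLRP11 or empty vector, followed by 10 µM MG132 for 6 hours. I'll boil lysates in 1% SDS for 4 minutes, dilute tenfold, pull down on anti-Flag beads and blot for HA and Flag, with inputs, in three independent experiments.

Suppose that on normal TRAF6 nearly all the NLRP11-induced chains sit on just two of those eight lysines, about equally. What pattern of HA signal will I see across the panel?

Let's draw each construct as a pair of lanes, with and without NLRP11. TRAF6 retains lysines outside our eight, so every pair can have a background HA smear. What we want is the increase within each pair, relative to recovered Flag.

Now, what else differs between an add-back and wild type? It carries seven arginine substitutions, and empty vector won't cancel an effect of those on NLRP11-dependent modification. They might disturb folding, or the ligase might settle for a normally unused lysine. But arginine preserves charge and is usually tolerated at exposed positions. To confuse our ranking, a normally negligible site would have to rival a major one. That is possible, but removing competitors doesn't itself bring a poorly placed lysine within reach, so faint extra signals are likelier. Mutating just the two candidates in wild-type TRAF6 would check this.

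Could NLRP11 instead bring ubiquitinated partners into the pull-down? That wouldn't cancel either, but boiling in 1% SDS should separate them from TRAF6 before capture.

So we expect a strong NLRP11-induced, high-molecular-weight HA smear on wild type and little or no increase on the eight-arginine mutant. Two add-backs should each regain a clear increase, roughly half that of wild type, though chain length and lost competition make the fraction approximate. The other six should resemble the eight-arginine mutant, with basal smear but little induction.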